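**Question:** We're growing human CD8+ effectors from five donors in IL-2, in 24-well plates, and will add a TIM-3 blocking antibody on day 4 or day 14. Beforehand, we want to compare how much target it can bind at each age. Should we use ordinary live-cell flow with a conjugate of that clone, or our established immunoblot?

**Best answer:** Probing unopened cells always raises the question of what goes unseen, since covered material reads as missing. Fish retinal neurons, for example, can be overlooked when adhering jelly keeps them from staining. In cultures like yours, an internal pool means that total TIM-3 can go up between days 4 and 14 while surface TIM-3 goes down.

For this to cause an error, though, your stain would have to miss molecules that you need counted. Your blocker is the same antibody approaching the same membrane, and measuring accessible receptor is exactly what surface staining is good for. A blot would include protein that the blocker cannot then reach.

Choose flow. Use saturating conjugate for half an hour on ice, wash, gate on viable CD8+ cells, and compare background-subtracted medians within each donor.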